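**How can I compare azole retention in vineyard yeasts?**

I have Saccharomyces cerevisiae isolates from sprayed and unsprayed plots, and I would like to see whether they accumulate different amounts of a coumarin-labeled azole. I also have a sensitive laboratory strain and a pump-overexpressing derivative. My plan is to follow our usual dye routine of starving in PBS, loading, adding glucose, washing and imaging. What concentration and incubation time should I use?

Settle the medium first. Your routine works for rhodamine 6G, but in Candida albicans a coumarin azole can give no visible staining in PBS, with or without glucose. Sensitive cells then look as though they exclude it. Rich medium reveals the difference, probably because accumulation depends on growth.

The evidence is narrow and may not extend to your yeast, so try both laboratory strains in PBS, PBS with 2% glucose, and YPAD. For the last, dilute an overnight culture 1:50 and shake it for two hours at 30 °C before dosing. Give every sample 1 µM probe for two hours, then wash and mount in PBS. Adopt the medium that stains the sensitive strain and leaves its derivative dim.

Next, find the lowest clearly visible dose and run a time course. The label does not stop the azole from acting as a drug, and a late jump in brightness may reflect injured membranes. Compare isolates before that jump, subtracting background from mean cell intensity, and include the sensitive strain every time.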